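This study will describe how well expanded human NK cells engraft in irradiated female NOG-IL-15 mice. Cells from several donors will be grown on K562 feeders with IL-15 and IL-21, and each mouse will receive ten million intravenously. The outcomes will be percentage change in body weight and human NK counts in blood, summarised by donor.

The primary analysis will use cells washed and then cultured without any cytokines for their last two days. Cells stimulated until harvest cause temporary, donor-dependent weight loss at 24–48 hours, so they would add an avoidable culture effect to our donor summaries. Washing and resting prevents that loss without lowering engraftment. Because laboratories report differing results, we will first compare weight and blood counts after equal doses of rested and cytokine-fed cells from one culture, including irradiation-only mice. Unless resting fails there, every donor's cells will receive the same rest.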